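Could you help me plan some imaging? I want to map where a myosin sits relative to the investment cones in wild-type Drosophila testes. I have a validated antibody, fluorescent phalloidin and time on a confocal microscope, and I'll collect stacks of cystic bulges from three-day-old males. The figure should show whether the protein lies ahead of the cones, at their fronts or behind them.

Your confocal plan is enough. Normal-looking cones can hide failed individualization, so electron microscopy is needed before declaring a line normal. You are asking where a protein lies in wild type, and that doesn't depend on how many cysts finish successfully.

Co-stain with the antibody and phalloidin, include a control without primary antibody, and check channel alignment and bleed-through. Collect stacks from several males, then plot both signals along the cone axis, using the broad leading edge as your reference. Go ahead and build the figure from those images and profiles.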